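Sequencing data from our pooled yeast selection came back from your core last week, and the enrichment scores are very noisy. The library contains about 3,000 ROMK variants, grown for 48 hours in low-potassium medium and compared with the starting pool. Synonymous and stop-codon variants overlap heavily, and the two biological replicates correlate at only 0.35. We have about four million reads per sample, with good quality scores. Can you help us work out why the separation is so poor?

The likeliest cause is weak selection, possibly compounded by a cell bottleneck. About 1,300 reads per variant should be ample unless the library is very uneven.

- Selection may have been too permissive or short. Potassium carryover and early saturation both compress differences. Compare wild-type ROMK and a stop mutant across a KCl series, then select washed cells at the best concentration for eight to ten doublings, diluting to stay below OD600 0.5.
- Too few cells or templates may have been sampled. Carry at least three million cells through each transfer, and use ample plasmid template with minimal PCR cycles.
- Suppressors may have overtaken the cultures. Look for a few variants, including stops, dominating just one replicate, and restart from fresh transformants if so.
- Variants may be misassigned. Check any barcode map, or sequence wild-type plasmid to measure false calls.

Start by rescoring variants with at least 100 input reads, plotting stops by position. If separation appears, low counts were the problem and the data may be salvageable. Otherwise, have duplicate libraries prepared from the same cell pellet. Disagreement implicates extraction or PCR, while agreement points to the cultures.

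Before repeating the screen, confirm that your parent construct clearly outgrows vector. If neither grows, try raising KCl to just below where vector starts growing, since too little potassium can make a working channel look dead. This doesn't work everywhere and may not for ROMK, so check it in your KCl series. Unmodified ROMK rescues yeast poorly, so you may need a trafficking-enhanced background such as S44D.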